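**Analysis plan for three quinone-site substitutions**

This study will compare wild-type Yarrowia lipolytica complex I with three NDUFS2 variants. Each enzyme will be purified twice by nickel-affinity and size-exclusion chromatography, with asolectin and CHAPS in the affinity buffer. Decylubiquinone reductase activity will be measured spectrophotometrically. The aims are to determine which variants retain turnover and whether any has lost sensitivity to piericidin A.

**Donor.** All primary rates will use deamino-NADH (dNADH). NDH2, the alternative NADH dehydrogenase, can persist through this purification and make inactive variants appear active and resistant when NADH is used. Because it oxidizes dNADH poorly, this donor largely removes its contribution while supporting complex I turnover. Gel appearance will not exempt any preparation, since a missing band does not guarantee missing NDH2 activity.

**Measurement.** Reactions at 32 °C will contain 0.5 µg/mL enzyme, 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS, 200 µM decylubiquinone and 200 µM dNADH. Every preparation will be run with and without 1 µM piericidin A. Rates will be calculated from the 340 minus 380 nm absorbance difference, using ε = 4.81 mM⁻¹ cm⁻¹.

**Interpretation.** Inhibited wild type will define background. Inhibited variant rates above it will be investigated for true resistance or flavin-site side reactions. A variant will be reported as retaining sensitive turnover when its dNADH rate exceeds background and falls with piericidin, and as having no detectable activity when both rates match background.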